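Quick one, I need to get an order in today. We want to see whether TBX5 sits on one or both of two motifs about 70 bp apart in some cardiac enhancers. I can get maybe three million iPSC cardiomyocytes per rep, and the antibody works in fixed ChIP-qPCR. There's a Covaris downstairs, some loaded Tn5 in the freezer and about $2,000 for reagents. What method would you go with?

I'd go with ChIP-exo, using the ligation-based 5.0 protocol. It builds on your working fixed IP, and the exonuclease borders can separate sites 70 bp apart. Ordinary ChIP-seq or ChIPmentation would probably merge them. On-bead tagmentation can blur positions further by putting both strands' read starts on both sides of a site, and can add broad shoulders even to ChIP-exo, so leave the Tn5 in the freezer.

Order these today, checking against the published protocol (Rossi, Lai and Pugh, 2018):

- Get lambda exonuclease, T4 DNA ligase, T4 polynucleotide kinase, Klenow exo-minus, phi29 polymerase and a high-fidelity PCR mix.
- Order the protocol's adapters and indexed primers, as these may take longest to arrive.
- Top up protein A/G magnetic beads, SPRI beads, nucleotides, proteinase K, Covaris tubes and antibody.

That should roughly fit $2,000 if sequencing is paid for separately.

Keep your validated fixation, shear to about 200 to 300 bp, and use all three million cells with 3 to 5 µg of antibody per IP. Run two or three replicates plus IgG, aiming for 30 million read pairs each. Library complexity is the main risk at this cell number, so pilot one sample, ideally alongside CTCF as a positive control, and pool harvests if duplication is high.

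Analyse the read 1 starts with ChExMix. Two occupied motifs should give two pairs of strand peaks about 70 bp apart. Use isolated TBX5 sites as your reference shape, since one protein can crosslink at several points.

The alternatives suit different situations:

- ChIP-nexus gives similar resolution and is the better choice if a nearby lab already runs it.
- CUT&RUN is the fallback if cells are limiting. Fragments under 120 bp may separate the sites, but the antibody needs retesting.
- Mutating each motif and running ChIP-qPCR is slower, but tests directly which one matters at one or two enhancers.

Two footprints would show that both motifs are used across the population. Showing simultaneous binding on one DNA molecule would take single-molecule footprinting or, in vitro, an EMSA.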